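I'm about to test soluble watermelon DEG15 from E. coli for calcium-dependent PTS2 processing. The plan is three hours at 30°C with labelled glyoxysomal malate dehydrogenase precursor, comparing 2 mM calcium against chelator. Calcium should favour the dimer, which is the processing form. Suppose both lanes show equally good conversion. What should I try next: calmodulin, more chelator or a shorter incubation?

Best answer: Ask first whether the two states you're comparing would look different in this readout. If a target is easy enough for either state of an enzyme to cut, switching between them may leave the gel unchanged.

DEG15 is a specific peptidase as a dimer and a general protease as a monomer, and your precursor's junction is so susceptible that even an unrelated protease cuts it correctly. Equal bands could look like calcium-independent processing when neither tube has any specific activity.

Change the substrate, because this one can't demonstrate native processing in vitro. Run thiolase and glyoxysomal citrate synthase precursors with 2 mM calcium plus calmodulin versus 2.5 mM EDTA/EGTA. Both must yield mature-sized bands absent from buffer and inactive-enzyme controls. Every bacterial batch may fail, calmodulin notwithstanding. If so, keep that standard, complement a deg15 knockout plant, and immunoblot for thiolase and malate dehydrogenase maturation.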